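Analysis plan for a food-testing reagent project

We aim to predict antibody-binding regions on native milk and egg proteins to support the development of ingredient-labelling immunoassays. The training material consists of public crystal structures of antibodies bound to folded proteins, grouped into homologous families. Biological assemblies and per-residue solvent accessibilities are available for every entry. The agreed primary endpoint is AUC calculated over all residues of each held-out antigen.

The background will comprise every antigen residue more than 4 Å from the antibody, with no accessibility filtering or matching. We fix this choice in advance because our endpoint rewards distinguishing surface from interior. Restricting the background to exposed residues would strip that information from the propensities, and a separate exposure feature is not expected to replace it completely.

Within training folds, we will estimate L(a) = log[p_epitope(a)/p_background(a)] using pseudocounts and redundancy weights. Each residue will receive the sum of L over Cα distances d up to k, weighted by 1 − 0.8d/k, with k selected from 4 to 28 Å. The final score will be (1 − α) × sum + α × exposure, with α tuned and exposure defined as the negated side-chain half-sphere neighbour count. Geometry will come from antibody-free assemblies.

Whole families will be held out, and other known epitopes will be excluded from the negatives. We will compare both components and their combination using paired family means. The fitted values will be reported as predictive weights that reflect burial as well as antibody preference.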